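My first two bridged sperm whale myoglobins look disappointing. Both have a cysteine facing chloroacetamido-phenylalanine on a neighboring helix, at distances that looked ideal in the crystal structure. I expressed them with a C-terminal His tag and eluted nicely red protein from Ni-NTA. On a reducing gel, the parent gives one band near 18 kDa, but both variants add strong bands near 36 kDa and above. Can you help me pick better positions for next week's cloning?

Retest the same positions with a TAA stop inserted ahead of the tag. For reasons still unknown, His-tagged, nickel-purified myoglobin carrying this electrophile can form oligomers at perfectly usable sites, so your gel does not yet justify a redesign.

Lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, bind to SP Sepharose, and elute with a gradient to 500 mM NaCl. Pool the full-length fractions and leave them overnight near pH 8.5 so that remaining staples can close. Support for this is only qualitative, so run the old and new preparations side by side before deciding.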